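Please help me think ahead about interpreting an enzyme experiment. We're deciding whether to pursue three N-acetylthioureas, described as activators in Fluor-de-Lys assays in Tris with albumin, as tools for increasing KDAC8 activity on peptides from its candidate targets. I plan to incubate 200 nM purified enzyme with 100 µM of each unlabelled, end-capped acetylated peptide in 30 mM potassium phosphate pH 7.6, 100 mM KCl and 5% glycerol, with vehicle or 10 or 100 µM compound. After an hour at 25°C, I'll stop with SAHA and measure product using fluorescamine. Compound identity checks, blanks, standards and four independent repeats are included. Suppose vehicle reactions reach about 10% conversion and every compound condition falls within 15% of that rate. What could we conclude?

Let's ask what the original assay relied on. Fluor-de-Lys puts a bulky coumarin beside the acetyllysine, and an activator could work by improving binding of that artificial substrate. Albumin and Tris could also influence the effect. Our reactions lack all three, so we might well see no activation where others did. But our goal is faster turnover of target-derived peptides, and an effect that needs a dye would not serve it. Buffer dependence is possible, though nothing about phosphate and KCl at pH 7.6 suggests that it should abolish a useful activation.

Next, does our readout suit these materials? Fluorescamine needs primary amines, so Tris and albumin would interfere, and we have sensibly omitted them. Capping removes the N-terminal background, and acylthioureas offer no ordinary primary amine. To hide even a twofold activation, they would have to halve the signal, and do so just enough to cancel the effect at both doses. That is implausible, and standards containing compound would expose it.

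Do we have room to see an increase? Ten percent conversion is 10 µM product, or about 50 turnovers per enzyme. Doubling or tripling that would leave plenty of substrate.

We could conclude that these compounds give no useful activation of this KDAC8 preparation on these peptides at 10 or 100 µM, with any effect limited to roughly 15% plus assay uncertainty. That is a sound reason not to pursue them for this purpose. It would not disprove the Fluor-de-Lys observation or settle what happens with full-length proteins.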